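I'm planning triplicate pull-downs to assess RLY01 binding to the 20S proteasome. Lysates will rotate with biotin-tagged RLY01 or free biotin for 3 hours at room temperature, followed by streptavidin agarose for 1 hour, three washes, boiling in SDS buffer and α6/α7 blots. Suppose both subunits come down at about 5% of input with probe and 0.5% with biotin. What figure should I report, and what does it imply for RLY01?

Both α6 and α7 belong to the same stable particle, which stays assembled in a native lysate. A probe binding anywhere on it will bring both down, so their matching recovery is what you would expect from capturing the complex, and it does not identify the contact subunit.

Report roughly tenfold enrichment over the biotin control, together with the underlying recoveries of 5% and 0.5% of input. Calculate the ratio for each subunit in each replicate and give the mean and spread, using bands within the linear range. The faint control band will contribute most of the uncertainty. Recovering only 5% is unremarkable, because yield depends on probe concentration, bead capacity and losses during washing. It is not a measure of affinity or occupancy.

A reproducible result of this size supports association of tagged RLY01 with 20S-containing proteasomes in lysate. To extend that to specific, direct binding by the parent compound, show that excess untagged RLY01 competes away the signal and that the probe captures purified 20S.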